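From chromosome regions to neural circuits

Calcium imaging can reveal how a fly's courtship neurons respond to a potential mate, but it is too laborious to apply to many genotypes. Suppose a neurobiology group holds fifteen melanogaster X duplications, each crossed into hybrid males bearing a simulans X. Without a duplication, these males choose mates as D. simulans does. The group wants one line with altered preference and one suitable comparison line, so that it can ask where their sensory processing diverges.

Both choices depend on the female used in the behavioral screen. Pure melanogaster females seem the natural test, but they can go uncourted by every line, including one whose preference has changed. Their rejection probably involves several overlapping signals, more than a single segment can override. F1 hybrid females provoke weaker rejection while still bearing the melanogaster pheromone 7,11-heptacosadiene, and so allow a partial change to appear.

To obtain them, melanogaster virgins a few hours old are housed with week-old simulans males, two males per female. A pilot with duplication-free hybrids and several lines should establish that F1 females receive some courtship, distinctly less than simulans females. It should include melanogaster females too, as appreciable courtship of these makes the substitution unnecessary. Hybrids carrying the entire melanogaster X should show the opposite ranking.

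Each line is then divided evenly between F1 and simulans females, and a male is scored positive if he courts during at least three minutes out of 30. About 80 males in each group give 80% power for a difference of a little under 30 percentage points.

Preference is measured within the line, as the proportion courting F1 females minus the proportion courting simulans females. A candidate has a positive value that survives Fisher's exact test with Holm correction. Its proper reference, and its partner for imaging, comes from the other duplication lines. Carriers may court less than half as often as duplication-free males, possibly owing to eye markers or the duplications themselves. Imaging against duplication-free males could therefore uncover the basis of low vigor instead of preference.

Before imaging begins, the candidate should court pheromone-perfumed simulans females more than solvent controls. Such confirmation matters because the design has little replication, and similar segments need not behave alike. Nor does the screen give a complete map, as recessive donor alleles are masked in duplication carriers.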